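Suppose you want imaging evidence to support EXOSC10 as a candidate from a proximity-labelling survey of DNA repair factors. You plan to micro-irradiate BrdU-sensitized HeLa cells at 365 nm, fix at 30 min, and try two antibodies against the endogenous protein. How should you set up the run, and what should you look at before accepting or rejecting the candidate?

A stripe appears when enough protein gathers along the laser path to stand out from the other nuclear staining. In HeLa cells, EXOSC10 staining is dominated by nucleoli, and the stripe is hard to pick out. Plain irradiation can therefore make a sound antibody or a true candidate look like a failure.

To prevent this, incubate with 40 nM actinomycin D for 1 h and then irradiate. EXOSC10 relocates to the nucleoplasm and produces more conspicuous stripes. Stay well away from micromolar concentrations, which inhibit RNA polymerase II and diminish recruitment.

For each antibody, prepare a pretreated dish and a vehicle dish. Co-stain γH2AX and photograph irradiated and neighbouring cells without changing the settings.

- If vehicle stripes are easy to score, omit the drug.
- If EXOSC10 is still nucleolar, a small dose increase is worth trying.
- If γH2AX increases, or dispersed EXOSC10 gives no stripes, try reducing the dose.
- If only pretreated cells give clear stripes and γH2AX is unchanged, accept the candidate and report its recruitment under that pretreatment.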